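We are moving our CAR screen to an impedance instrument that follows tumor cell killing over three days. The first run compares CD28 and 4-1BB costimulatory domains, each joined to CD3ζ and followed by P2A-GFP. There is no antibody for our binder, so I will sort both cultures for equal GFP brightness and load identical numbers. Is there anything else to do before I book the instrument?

Yes, measure the receptors themselves. GFP separates from the CAR during translation, so equally green cultures can contain plenty of receptor or almost none. Poor killing could then be mistaken for weak costimulation.

Before sorting, western blot both cultures and an untransduced control for CD3ζ's intracellular portion. The CAR is the additional band above the native 16 kDa chain. Correct its intensity for loading and GFP-positive fraction, and book the run if the constructs are comparable. If either barely appears, check its sequence and test a GFP-free version, then verify both in a shared format.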